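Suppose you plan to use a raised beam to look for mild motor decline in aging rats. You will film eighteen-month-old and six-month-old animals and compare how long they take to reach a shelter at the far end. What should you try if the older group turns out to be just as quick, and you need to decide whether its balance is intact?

Sort every filmed attempt into walking, crawling or failure before accepting the times. In at least one mildly impaired mouse line, animals often crawl at close to walking speed and so pass as normal. Treat this as something to look for in rats, bearing in mind that even the mouse results differ between labs.

Use several rat-sized beams, including a demanding one, because a single width can miss a difference. Write down your criteria first, for example belly dragging or side clasping for a crawl, and a fall, jump or rescue for a failure. Have someone score coded videos, then divide each rat's walks by its total attempts on each beam and compare ages. Keep times and hindlimb slips, and see whether crawls really take about as long as walks.

That comparison cannot explain any crawling. Older rats may be heavier, so assess weight, strength and gait before blaming coordination. If they walk less often yet finish as quickly, adopt the fraction walked as a main outcome.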